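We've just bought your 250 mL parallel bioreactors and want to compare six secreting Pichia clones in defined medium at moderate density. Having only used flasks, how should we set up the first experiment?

Run all six clones under one simple fed-batch recipe, ideally after a practice run with one clone in every vessel to learn the system and measure variation. Aim for triplicates, changing vessel positions between runs.

Assuming AOX1 expression, start near the lower working volume with half strength basal salts, 40 g/L glycerol and 4.35 mL/L PTM1, added after sterilization. Use 30 °C, pH 5.0 controlled with ammonia, 1 vvm air and 30% dissolved oxygen, cascaded to stirring and then oxygen. Add about 0.1 mL/L antifoam and inoculate to an OD600 of 1.

After roughly 18 to 24 hours, a sharp oxygen rise signals glycerol exhaustion at around 100 g/L wet weight, which is enough for this comparison. Lower the temperature to 25 °C and feed methanol containing 12 mL/L PTM1 at 1 mL/L/h. After four hours of adaptation, ramp gradually to about 6 for Mut+ strains or 2 to 3 for MutS. Overfeeding is the usual beginner's mistake, so pause occasionally and check that oxygen rises within a minute or two, allowing longer for MutS. For GAP clones, use a limiting glucose feed instead.

Induce for 72 hours, taking 1 to 2 mL daily for offline pH, wet weight, titer and a gel. If the product appears and then vanishes in the practice run, or you dilute the salts further, include about 5 g/L ammonium chloride from the start, since the smaller nitrogen reserve in diluted medium may encourage proteolysis. Rank on intact product per liter and per gram of cells, then optimize the best two.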